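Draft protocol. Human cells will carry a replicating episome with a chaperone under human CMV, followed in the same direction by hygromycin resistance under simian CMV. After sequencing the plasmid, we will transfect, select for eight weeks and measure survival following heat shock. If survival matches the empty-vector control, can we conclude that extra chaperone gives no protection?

Comments. The gene under test will replicate for weeks between two homologous sequences. Such pairs can recombine away the intervening DNA, probably using short surviving matches. Here that would leave resistant cells without extra chaperone, producing a false negative.

This is unproven for your episome. But during adenoviral vector growth, tandem human and simian CMV can almost eliminate the enclosed gene within three passages, although they share only about 61% identity. Divergence is no assurance, so before drawing that conclusion:

1. Replace simian CMV with an unrelated promoter such as EF1α, and use different polyadenylation signals.
2. At week eight, measure the ratio of chaperone transgene to backbone by quantitative PCR, and divide by the starting plasmid's ratio.
3. Accept a negative result only if that value is near one and chaperone protein is raised.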